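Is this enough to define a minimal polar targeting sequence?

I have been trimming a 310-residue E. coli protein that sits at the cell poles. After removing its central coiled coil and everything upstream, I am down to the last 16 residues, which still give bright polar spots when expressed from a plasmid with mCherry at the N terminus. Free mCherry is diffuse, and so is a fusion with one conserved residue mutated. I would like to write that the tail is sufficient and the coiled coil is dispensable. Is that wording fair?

Best answer: Not yet, because mCherry may be doing the coiled coil's job. It is described as a monomer, but it appears to self-associate weakly in bacteria. Two tails held together can stay at a site that one binds too weakly to occupy. Your controls would be diffuse in that case too, since each lacks a working tail. They establish only that the sequence is necessary.

What you need is the same tail on tags that differ in their tendency to pair.

1. Replace mCherry with superfolder GFP carrying lysine or arginine at position 206. Check the plasmid sequence, because the original has valine there.
2. Make two dimerizing versions of that GFP fusion, one with alanine at 206 and one with N149Y. Keep your linker and N-terminal placement. If both behave alike, a quirk of one mutation is unlikely.
3. Express each tag alone. Also put the monomeric tag on the full-length protein to confirm that it reaches the poles unaided.
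4. Check that the fusions are intact and similarly abundant, for example by immunoblot, since weak association grows with concentration.
5. Divide cells with foci by all fluorescent cells, scoring about 100 cells in each of three cultures.

If the monomeric fusion localizes, the tail needs no added dimerizer, though it might pair by itself. If only the dimerizing fusions localize and the free tags are diffuse, write "sufficient when dimerized," and check whether a leucine zipper rescues the monomeric fusion. If only mCherry works, report a tag-dependent result of unknown cause.

Rescue would not establish the native protein's oligomeric state, and function needs its own assay. The evidence for this mCherry effect is narrow and its frequency is unknown, so your tail may well pass. Until you have compared the tags, leave the dimerization requirement unresolved.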